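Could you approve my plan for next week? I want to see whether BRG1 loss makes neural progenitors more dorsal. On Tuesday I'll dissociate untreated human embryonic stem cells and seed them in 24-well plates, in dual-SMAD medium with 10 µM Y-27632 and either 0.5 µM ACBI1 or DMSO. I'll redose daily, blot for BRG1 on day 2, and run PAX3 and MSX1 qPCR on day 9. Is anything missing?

Look at Tuesday, when your cells will be told to change identity while they still contain the protein you want to test. An early choice can be shaped by a regulator that is on its way out, and showing its absence later says little about that moment.

For BRG1, the trouble is probably residual activity in the first hours or a delay before chromatin responds. The two haven't been separated. Either way, your schedule should give a convincingly empty lane on day 2 and control levels of PAX3 and MSX1. Together, those would look like good evidence against a role that BRG1 really has.

Please begin on Monday. Although ACBI1 works rapidly, the dorsal and crest response depends on giving it before induction. Use 0.5 µM in pluripotency medium for 24 hours, as shorter leads are untested, and treat controls with DMSO. Move your blot to Tuesday and include OCT4 and NANOG, which should be retained. Then dose daily as planned.

Keep your Tuesday start as a comparison for onset. To test duration separately, wash out some Monday-start wells on days 0, 1, 2 and 3, confirming that BRG1 recovers within 24 hours. Expect your transcripts to rise fully with washout on day 1, but keep compound on until day 2 or 3 if you also want the full crest population.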